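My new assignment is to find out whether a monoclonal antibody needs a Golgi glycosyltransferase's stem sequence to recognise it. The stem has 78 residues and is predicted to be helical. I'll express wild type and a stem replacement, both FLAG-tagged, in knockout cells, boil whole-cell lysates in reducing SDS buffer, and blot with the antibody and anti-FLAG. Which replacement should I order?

Swapping out a segment changes shape along with sequence, and a loss caused by one can be pinned on the other. In an activity assay that would matter. A flexible linker with a helix's residue count can be too long, and can sacrifice activity that a half-length version preserves, probably by misfolding. I would then need several lengths and would trust the best.

For that to mislead me, though, my readout must depend on folding, location or catalysis. Here the protein is denatured, and whole-cell lysate includes anything held in the endoplasmic reticulum. My construct may well be a poor enzyme without changing the answer, and FLAG already reports how much is present.

I'll order a single 78-residue glycine-serine replacement. If the antibody's band disappears at comparable FLAG signal, recognition on blots requires the stem sequence.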